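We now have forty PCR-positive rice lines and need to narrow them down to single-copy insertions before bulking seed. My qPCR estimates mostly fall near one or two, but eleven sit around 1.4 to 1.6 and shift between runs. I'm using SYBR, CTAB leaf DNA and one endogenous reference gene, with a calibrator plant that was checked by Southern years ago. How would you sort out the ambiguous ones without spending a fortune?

I'd first ask whether you need those eleven. If you have enough consistent single-copy lines, bulk those and just save seed from the rest.

Intermediate values that shift between runs are most likely assay noise, since 1.5 is only about 0.6 cycles from one copy. Clean up or re-extract the DNA with RNase treatment, equalise concentrations, and run two dilutions in triplicate with the calibrator on every plate. An estimate that changes with dilution suggests inhibition or unequal efficiencies. Check for single melt peaks and closely matched efficiencies of 90 to 110 percent.

Confirm the calibrator's zygosity too, because a homozygous single-insert plant carries two copies, against one in a hemizygous T0. Your clear single-copy lines make useful extra calibrators.

If a value stays intermediate, suspect chimerism and sample separate tillers. Also assay both the marker and the trait gene, as disagreement suggests a partial insertion. For lines worth keeping, outsourced digital PCR is usually the best value and resolves one from two well.

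The cheapest fallback is to score 60 to 100 T1 seedlings on selection. One locus gives about 3:1 and two unlinked loci about 15:1. Tandem copies also give 3:1, so pair this with qPCR, and confirm your final few lines by digital PCR or Southern.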